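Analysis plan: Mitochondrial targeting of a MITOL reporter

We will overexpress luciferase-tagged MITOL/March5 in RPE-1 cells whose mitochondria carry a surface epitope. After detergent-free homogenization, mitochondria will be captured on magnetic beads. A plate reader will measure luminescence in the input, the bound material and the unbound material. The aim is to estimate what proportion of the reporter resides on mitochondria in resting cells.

Unbound signal will not be equated with failed targeting, because much MITOL can detach after lysis despite its membrane anchors. Matched samples will be processed rapidly on ice in lysis buffer containing either vehicle or 10 µM NMS-873, which inhibits the suspected extractor, p97/VCP. Unbound material will be spun at 3,000 × g and then 100,000 × g. We will divide final supernatant signal by total recovered signal, including beads, and check recovery against input. A decrease with inhibitor will suggest release during processing. Because the inhibitor's independent benefit is unproven, intact-cell imaging will verify location.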